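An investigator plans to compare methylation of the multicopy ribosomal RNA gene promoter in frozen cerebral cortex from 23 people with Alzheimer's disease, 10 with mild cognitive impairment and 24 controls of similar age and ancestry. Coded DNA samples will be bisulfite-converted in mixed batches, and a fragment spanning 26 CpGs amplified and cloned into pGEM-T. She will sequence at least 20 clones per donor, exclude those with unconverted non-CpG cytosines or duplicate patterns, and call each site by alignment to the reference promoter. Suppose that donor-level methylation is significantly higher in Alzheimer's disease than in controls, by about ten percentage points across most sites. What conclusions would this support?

The result would support the conclusion that the ribosomal RNA gene promoter is hypermethylated in Alzheimer's disease cortex, by about ten percentage points and broadly across the region examined.

The design supports that comparison well. Coding and mixed batches prevent handling from tracking diagnosis, excluding incompletely converted clones guards against false methylation calls, and removing duplicates limits repeated counting of one template. Twenty clones give a somewhat noisy estimate for each person, but that noise is included in a test that treats donors as the independent units.

Because ribosomal repeats vary in sequence, it is reasonable to ask whether lost CpGs could be mistaken for unmethylated ones. A genomic C-to-T variant does look just like a converted cytosine. To produce this result, however, such variants would have to affect most of the 26 sites, occur in a large share of copies, and be concentrated in controls. For illustration, making a true level of 30% read as 20% would require loss of the CpG in about a third of copies at each affected site. Ordinary variation might shift an individual site or two, but there is no reason to expect such extensive, one-sided divergence between groups of similar ancestry. It is not a credible explanation for a difference spread across the promoter.

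The finding is an association in bulk cortical tissue. It is consistent with greater silencing of ribosomal genes, although transcription was not measured and a postmortem comparison cannot establish whether methylation precedes or follows the disease. Whether the change is already present in mild cognitive impairment depends on that group's own results, which will be less precise with ten donors.

She can report a real, promoter-wide increase in methylation associated with Alzheimer's disease.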